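Can how much is there tell you how fast things happen?

The DNA-packaging protein H3.3 is often taken to mark rapid replacement of such proteins. Yet at certain chromatin boundaries in fly cells, it peaks where replacement is slow, possibly because it is favored there and then lingers.

Bacterial survival inside macrophages is scored by counting those within, while an antibiotic kills any outside. A strain that often exits alive leaves few to count, and seems easily destroyed. In each case, an amount is interpreted without knowing how fast things leave.

**Exercise**

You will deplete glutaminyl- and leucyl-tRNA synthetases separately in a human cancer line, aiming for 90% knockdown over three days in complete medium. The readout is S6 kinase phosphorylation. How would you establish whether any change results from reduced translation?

**Solution**

Translation is a rate, so a convenient blot for unstable REDD1 carries the same risk. Like the histone or the bacteria, REDD1 is counted only while it stays. Longer survival could disguise lower output, and you would wrongly acquit translation.

REDD1 and phospho-eIF2α can in fact both miss a deficit of about 70%, although the reason is unknown. Equal knockdown doesn't guarantee equal deficits either.

For each target, give [³⁵S]methionine/cysteine for two hours on day three and count acid-precipitable label per cell. Obtain background by adding 100 µM cycloheximide 30 minutes beforehand. Calculate (knockdown − background)/(non-targeting − background). Where synthesis falls, match its depth for three days with cycloheximide, confirm with lactimidomycin, and compare phosphorylated over total kinase.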